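Dear colleague,

A sugar chain that breaks down only when fucosidase joins the digest seems certain to contain fucose. It may have none. A trace of another enzyme in the preparation probably removes a protective sugar, and the enzyme on the label gets the credit.

Similarly, a nucleic acid drug candidate that decays quickly in human serum looks hopeless. Yet sera differ so much in their degrading enzymes that it may last all day in another. In both cases, a property of one particular supply passes for a property of the sample. That brings me to your plan.

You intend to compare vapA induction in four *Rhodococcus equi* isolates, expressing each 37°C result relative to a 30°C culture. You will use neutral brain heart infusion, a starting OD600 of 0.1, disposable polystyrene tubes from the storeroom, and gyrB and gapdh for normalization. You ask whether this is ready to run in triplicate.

Not quite. Every baseline depends on whichever batch of a consumable happens to be in stock, and replicates that share a batch will agree even when it misleads. Your tubes, like the fucosidase or the serum, could supply an effect that you attribute to the isolates. Here a raised baseline would make them look poorly inducible. Unlike those reagents, though, the tubes seem to act through their surface, by an unknown mechanism, and solvent washing doesn't reliably help.

Some plastics turn vapA on at 30°C, to around seventy times its level in glass, and even lots of one product disagree. Please write "glass" for every growth vessel, starters included. Use 3 ml per loosely capped 16 mm tube, and look for a contrast on the order of a hundredfold. If you need disposables, first compare several from each lot with glass at 30°C, and keep only lots that agree within replicate variation.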